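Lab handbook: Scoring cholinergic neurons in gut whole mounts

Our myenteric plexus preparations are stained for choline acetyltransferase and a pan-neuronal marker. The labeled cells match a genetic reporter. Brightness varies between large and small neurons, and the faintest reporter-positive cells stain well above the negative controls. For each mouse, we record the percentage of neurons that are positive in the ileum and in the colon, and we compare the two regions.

An independent antibody is needed when brightness is used to rank protein levels across cell types, because a specific antibody may detect its target unevenly among them. This assay asks only whether each neuron is positive, and even the faintest positives clear background. Reordering their brightness would change no count, so use the usual single antibody.

1. Sample fields systematically in both regions, because choosing attractive ganglia can bias the percentage.

2. Identify neurons in the pan-neuronal channel, so that negative cells enter the denominator.

3. Set the threshold from negative controls processed in the same batch, because background varies between runs.

4. Score each neuron with the region concealed, so that expectations cannot affect the call. Dim and bright positives count equally.

5. Calculate 100 × positive neurons/total neurons for each region in each mouse. Analyze the paired differences, because the animal is the independent unit.

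6. Report the difference in percentage positive with its confidence interval, so that readers can judge its size and precision.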